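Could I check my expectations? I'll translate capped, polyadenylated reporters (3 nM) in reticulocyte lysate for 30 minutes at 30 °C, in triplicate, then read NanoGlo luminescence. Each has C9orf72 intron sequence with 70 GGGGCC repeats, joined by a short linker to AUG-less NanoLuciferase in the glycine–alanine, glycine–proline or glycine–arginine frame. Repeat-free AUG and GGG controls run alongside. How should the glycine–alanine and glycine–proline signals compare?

I'll begin with how ribosomes enter each frame. On a capped message, they scan from the 5′ end, and the native C9orf72 sequence offers a CUG in good context just upstream of the repeat, in the glycine–alanine frame. The glycine–proline frame has no equivalent start and has a stop codon immediately before the repeat. Its product therefore depends on less efficient initiation within the repeat or on frameshifting.

If I imagine getting the wrong answer while the AUG and GGG controls look perfect, I arrive at the step from protein to light. Neither control carries a repeat peptide, so neither would reveal that one fusion is dimmer per molecule. Poly(glycine–alanine) can aggregate, and either tail could in principle hinder folding.

How large would that effect need to be? I expect roughly an order of magnitude between the frames, so the glycine–proline tail would have to suppress activity about tenfold to create the gap by itself. NanoLuciferase is a compact, stable enzyme that generally tolerates N-terminal fusions, and here it has a linker. Thirty minutes of translation from 3 nM RNA also yields little protein and little time for aggregation. A difference of perhaps twofold seems possible, but tenfold is unlikely. If the glycine–alanine fusion did aggregate, it would narrow the gap.

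I also wonder about slow elongation through the proline-rich sequence, since the enzyme is made last. That could lower the glycine–proline signal somewhat, but 140 repeat residues are unlikely to hold up most ribosomes for the whole incubation.

I therefore expect glycine–alanine to be clearly brighter than glycine–proline, roughly tenfold or more, with glycine–proline still above the GGG background and both below the AUG control. I would read that ordering as a real difference in translation, mainly from initiation at the CUG, while treating the exact ratio as approximate.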